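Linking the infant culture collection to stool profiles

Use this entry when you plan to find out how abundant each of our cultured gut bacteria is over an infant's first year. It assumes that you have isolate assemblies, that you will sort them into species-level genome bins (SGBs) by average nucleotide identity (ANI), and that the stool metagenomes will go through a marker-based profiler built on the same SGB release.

Most people would first look up each isolate's ANI label in the abundance table. Usually that works, but a profiler can consistently report one bin's genomes under another label, even within one release. The lookup then returns false absences or another bin's abundances.

1. Provisionally accept each best FastANI centroid hit above 94% identity and 30% alignment, to define groups for testing.
2. Simulate tenfold reads from three to five random genomes in **every** bin, because you cannot tell beforehand which bins disagree. These amounts are unvalidated. Include all cutoff failures, which the profiler may still recognise.
3. Profile each genome separately with the stool run's version, database and settings, since these determine the label.
4. Keep agreeing labels, and relabel bins whose samples unanimously receive one alternative. Where results are mixed, check contamination and profile every member, so that each can be decided individually.
5. Give cutoff failures their profiler label, excluding those with none. Record undetected ANI-labelled isolates as unknown, because their zeros would mean nothing.

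The evidence is thin and the downstream benefit unproven, but checking is cheap. Join on the profiler's label.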